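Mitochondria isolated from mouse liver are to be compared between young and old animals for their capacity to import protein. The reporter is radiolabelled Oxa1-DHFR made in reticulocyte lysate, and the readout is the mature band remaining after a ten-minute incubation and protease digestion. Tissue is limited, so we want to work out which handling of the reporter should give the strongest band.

Band intensity is roughly precursor supplied, times the fraction delivered to receptors, times the fraction then translocated. Precipitation followed by urea can raise the last term by unfolding DHFR. However, it lowers the first through incomplete recovery and probably the second by removing lysate factors bound to strong presequences. For Oxa1, the product can fall.

It follows that you should start with untreated lysate, mixed directly into warm, energised mitochondria. This reasoning comes from yeast mitochondria, so import equal untreated and denatured portions into liver mitochondria, and keep whichever gives more protected, potential-dependent signal.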